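When adding a nucleotide erases an RNA polymerase's product, a hasty reader blames a contaminated stock. But with an enzyme that holds its template rigidly, a primer with one extra matching base sits poorly, and the new nucleotide probably displaces it from the active site.

The DNA-cutting enzyme Cas9 can also look defective in company. Sheared genomic DNA suppresses target cutting far more than an equal mass of plasmid. Why they differ is unresolved, but the enzyme is probably detained on other DNA. In each case, the intended substrate is present but apparently loses access to something scarce.

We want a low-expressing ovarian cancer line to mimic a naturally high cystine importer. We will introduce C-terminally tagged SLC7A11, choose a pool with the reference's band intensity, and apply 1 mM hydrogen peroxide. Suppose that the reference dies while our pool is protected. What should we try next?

The design assumes that being present means being able to work, which is doubtful whenever several users depend on one supply. As the primer needs the active site, SLC7A11 needs SLC3A2, its escort to the membrane, and other transporters probably outcompete some of the added protein. The pool may therefore be only a moderate importer. Roughly fivefold uptake over low-expressing cells can protect against this dose, whereas ninefold can increase death, so blaming cell background would be premature.

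Added SLC7A11 generally yields less uptake than an equal amount of endogenous protein. Its rivals cannot simply be left out, as they can in a tube, so make further pools with bands well above the reference. Assay unstressed parental, reference and engineered cells together, using 5 µM cystine with radioactive tracer within the linear time range. Repeat the challenge with the pool whose uptake per cell matches, however heavy its band.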